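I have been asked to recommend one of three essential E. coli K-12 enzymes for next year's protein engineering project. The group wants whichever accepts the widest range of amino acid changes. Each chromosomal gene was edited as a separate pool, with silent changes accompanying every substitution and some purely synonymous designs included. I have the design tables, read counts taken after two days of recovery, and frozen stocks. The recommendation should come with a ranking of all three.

Before ranking anything, I need to grow these pools for about 15 more generations and find a point where all three have stopped losing variants. Cells with a ruined gene can outlast recovery, perhaps on spare enzyme capacity, and how long they last depends on the gene. Today's counts could make me recommend whichever enzyme is slowest to reveal its defects.

My plan is as follows.

1. I will use the existing reads to estimate editing coverage as the share of synonymous designs detected.
2. I will expand each stock overnight, sample generation zero, and split it into three cultures kept at OD600 0.5 or below. Transfers need roughly 1,000 edited cells per variant, allowing for a possibly unedited majority.
3. I will sample at 5, 10 and 15 generations, adding up log2(final OD/starting OD) over passages. A read counts only if it has both the substitution and its silent changes, which screens out sequencing errors.
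4. At comparable depth per variant, I will plot each gene's fraction of edits below about ten reads against generations. If any curve is still climbing, I will extend the shared endpoint.
5. I will rank by substitutions present at that endpoint divided by substitutions designed, and report each drop from the recovery value.
6. Passaging can also remove slow but viable cells. For variants with at least five starting reads, I will regress log frequency on generations with inverse Poisson variance weights, then subtract the modal slope. Strongly negative survivors get flagged as impaired or still disappearing.
7. I will check that catalytic substitutions are depleted and independently built pools agree, and remake surprising survivors individually.

The 15-generation guide rests on little evidence, so my curves decide. There is no established correction factor, and a bias of several percentage points could commit us to the wrong enzyme.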